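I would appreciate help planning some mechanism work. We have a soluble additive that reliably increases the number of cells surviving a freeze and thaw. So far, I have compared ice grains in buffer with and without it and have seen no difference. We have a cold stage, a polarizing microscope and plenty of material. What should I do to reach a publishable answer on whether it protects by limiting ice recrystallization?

Your most useful next experiment is to assay the complete suspension that you freeze. An additive can look inert in buffer yet restrain ice growth when cells are present, so your current comparison could miss the activity you care about.

1. Set up buffer alone, buffer with additive, buffer with washed cells, and buffer with both. Use the dose that protects. Cells without additive reveal any physical obstruction of the ice.

2. Keep cell density equal between the two suspensions. Include your actual freezing density and a series around it, since activity seen only in denser samples may not apply to your vials. For red cells, 8% hematocrit is a useful reference.

3. Release a 6 μL drop from about 1.5 m onto a −78 °C slide, then allow 20 minutes of annealing at −8 °C.

4. Using polarized light, take G as the average size of the ten biggest crystals per field. Collect three or more independent replicates.

5. Calculate G(additive + cells)/G(cells) and G(additive)/G(buffer). Cell-dependent inhibition is indicated when the former lies clearly below one and below the latter. Test the additive-by-cell interaction with a two-way analysis of variance on log G.

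6. Cross-check all four groups in a sucrose sandwich. Add sucrose to 60% by weight, quickly freeze 6 μL between slides, and image at two-minute intervals for 50 minutes at −8 °C. Look for slower coarsening in the combined sample.

Should only the combination inhibit, write that inhibition occurs with cells and may contribute to protection. Grain size alone cannot establish why survival improves. An additive-plus-lysate sample will help show whether leaked cell contents are responsible.

Support for this effect is limited to one polymer and one cell type, so yours may behave differently. If the combination does nothing at your working density, you will have much firmer grounds for rejecting the mechanism.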